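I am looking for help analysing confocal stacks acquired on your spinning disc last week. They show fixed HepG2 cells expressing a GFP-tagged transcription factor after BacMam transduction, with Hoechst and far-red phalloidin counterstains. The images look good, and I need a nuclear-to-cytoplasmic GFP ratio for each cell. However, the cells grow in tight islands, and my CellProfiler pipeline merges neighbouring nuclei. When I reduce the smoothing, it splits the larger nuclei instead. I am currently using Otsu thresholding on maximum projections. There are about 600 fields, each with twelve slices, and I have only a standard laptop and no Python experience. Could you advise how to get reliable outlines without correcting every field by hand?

I would replace Otsu with StarDist, which separates crowded nuclei well and runs in Fiji on a laptop without Python.

1. Enable the StarDist, CSBDeep and TensorFlow update sites.
2. Use the sharpest nuclear slice, or average three around it, taking the same slices in every channel. Maximum projections merge neighbours and mix cytoplasmic with nuclear GFP.
3. Run the "Versatile (fluorescent nuclei)" model on Hoechst with default settings. If large nuclei split, downscale twofold, then resize the labels back without interpolation.
4. Check ten varied fields, then use the Macro Recorder and batch processing to save 16-bit label images overnight.
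5. Load these into CellProfiler as objects in NamesAndTypes. Shrink the nuclei by two pixels, and make a cytoplasmic ring about 1 µm wide, starting two pixels outside the original outline. Restrict it to the phalloidin-defined islands, excluding all nuclei.
6. Subtract background and divide mean nuclear by mean ring GFP. Exclude saturated, mitotic, edge and untransduced cells, and plot ratio against brightness, since BacMam expression varies widely.

If StarDist won't install, try adaptive thresholding in CellProfiler with declumping by shape, setting the minimum distance between maxima manually to about one nuclear radius. Either way, inspect overlays from each condition. A few percent of errors is acceptable if evenly spread.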